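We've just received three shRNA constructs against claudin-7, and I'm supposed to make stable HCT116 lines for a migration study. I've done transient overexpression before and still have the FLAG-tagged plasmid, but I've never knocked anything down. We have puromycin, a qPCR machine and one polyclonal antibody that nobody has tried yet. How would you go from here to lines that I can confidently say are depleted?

I'd make lentiviral pools for all three hairpins and a non-targeting control, then keep the best two. Check first that the vectors are lentiviral and puromycin-resistant. Otherwise, transfect and select for about two weeks with the appropriate drug.

Run a kill curve at 0.25 to 4 µg/mL puromycin, expecting to need about 1. Meanwhile, test the antibody on parental HCT116 and FLAG-claudin-7-transfected cells, with anti-FLAG alongside. Endogenous protein should run near 22 kDa. Leave the membrane uncut until knockdown has identified your band, since endogenous claudins occasionally run well above the transfected protein, probably as SDS-stable oligomers.

With biosafety approval, package in HEK293T cells and infect at an MOI of about 0.3 to 1 with 8 µg/mL polybrene. Start selection after 48 hours, continue until uninfected cells are dead, and freeze early stocks. Pools avoid clonal differences in motility, so pick clones only if knockdown is poor.

Measure mRNA against two reference genes and protein in three independent harvests, aiming for at least 70 to 80% loss. A band that fades with separate hairpins also validates your antibody. If nothing in the lane fades despite good qPCR results, try another antibody. If all hairpins fail, use CRISPRi.

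For migration, require the same effect from both hairpins, check proliferation, and reconfirm depletion at that passage. Your FLAG plasmid can provide a rescue if the hairpin targets an untranslated region it lacks, but otherwise needs silent mutations.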